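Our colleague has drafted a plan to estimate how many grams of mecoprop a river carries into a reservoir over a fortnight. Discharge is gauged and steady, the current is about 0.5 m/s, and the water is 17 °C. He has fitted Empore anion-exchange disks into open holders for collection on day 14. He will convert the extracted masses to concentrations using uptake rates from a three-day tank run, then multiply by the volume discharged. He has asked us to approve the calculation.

The multiplication is reasonable at steady discharge, but these samplers may never deliver a usable concentration. About a week in water this fast can be enough for bare disks to start losing their strength. By collection day they could be difficult to unload and extract, however good the later cleanup. They also approach equilibrium relatively early, so extrapolating a three-day rate would tend to understate the load.

His open holders belong in screening work of one to four days. The failure time is not well established and its cause is unexplained, so he should leave spares at the inlet before trusting any longer exposure. For the load estimate, we request these revisions.

1. Fit 0.2 µm polyethersulfone covers, soaked overnight in methanol and rinsed. Treat the disks with acetone, methanol, water, 1 M sodium hydroxide and water, without letting them dry.
2. Verify recovery by spiking disks, drying them and eluting with 10 mL of 9:1 ethyl acetate/acetic acid. Drive off the acetic acid completely before methylating.
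3. Repeat the tank run with covered samplers, taking them out at intervals over the fortnight. Change the spiked river water before clearance reaches about 10% of its volume, and assay the old and new water.
4. Obtain k from M(t) = M∞(1 − exp(−kt)). Fit a straight line to the masses up to the half-time, ln(2)/k, and divide its slope by mean water concentration to get Rs.
5. Schedule exchanges within that half-time, which can be as little as six days even with a cover. Accept a longer interval only if the additional points scarcely affect the slope.
6. Deploy replicates, note their physical state on recovery, and examine their agreement.
7. Calculate C = M/(Rs × t) for each interval, multiply by that interval's discharged volume, and add the loads. Micrograms per litre multiplied by cubic metres gives milligrams, so divide by 1,000 for grams.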